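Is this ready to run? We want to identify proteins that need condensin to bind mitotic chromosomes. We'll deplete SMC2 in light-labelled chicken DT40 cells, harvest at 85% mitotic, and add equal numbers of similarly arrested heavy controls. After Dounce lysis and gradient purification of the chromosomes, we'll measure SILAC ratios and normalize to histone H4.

Your mitotic index answers the usual concern about stray nuclei. However, you are putting two structurally different populations through rough handling and measuring what remains. Whichever is more easily damaged gets undercounted. Rinsing seedling roots does this to clumping bacteria: their thick biofilms shear away, and excellent colonizers look mediocre.

Your depleted chromosomes are probably the more breakable population. Expect about half the control recovery, even in a shared tube, making unaffected proteins seem condensin-dependent. H4 normalization alone may not rescue this, possibly because it inflates contaminants that don't follow chromosome yield.

So move the mixing step before you start. Grow extra mutant cells, isolate each population separately, and pool about three preparations per condition. Assay DNA with PicoGreen before adding SDS, and combine equal masses. Once you have confirmed core histone ratios near one, normalize to H4.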